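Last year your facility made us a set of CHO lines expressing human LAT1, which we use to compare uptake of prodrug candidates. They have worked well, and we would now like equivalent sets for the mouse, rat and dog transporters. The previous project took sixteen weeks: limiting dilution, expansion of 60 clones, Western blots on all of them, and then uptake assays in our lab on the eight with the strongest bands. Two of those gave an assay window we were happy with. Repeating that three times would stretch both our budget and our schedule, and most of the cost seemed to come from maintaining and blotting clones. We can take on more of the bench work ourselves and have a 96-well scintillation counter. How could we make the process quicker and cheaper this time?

Screen by uptake first, in your own lab, and blot only the winners. Band strength predicts activity poorly, partly because LAT1 needs CD98hc to reach the surface.

We would make all three species in parallel as piggyBac pools, allowing two to three weeks for selection. If a pool gives your required window, you can bank it and skip cloning.

Otherwise, we would send you duplicate 96-well plates of clones. Measure radiolabelled leucine uptake for one to two minutes in sodium-free buffer, with and without 10 mM BCH, normalised to protein. Include parental CHO and your best human line as benchmarks. We would then expand only three or four per species.

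Once constructs are ready, allow roughly five weeks for pools or ten for clones. If one species stays weak, we would co-express its own CD98hc.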